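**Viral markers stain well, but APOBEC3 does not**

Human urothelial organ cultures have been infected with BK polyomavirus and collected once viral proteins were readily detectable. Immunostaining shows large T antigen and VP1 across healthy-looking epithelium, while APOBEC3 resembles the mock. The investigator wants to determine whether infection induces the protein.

Suspect an early harvest. APOBEC3 accompanies late cell damage and extrusion, so heavily infected tissue may show almost none even on day 14. Fix fresh infected and mock cultures at approximately day 21. Confirm that nuclei are dissolving and VP1-positive cells are being shed, then co-label and score the surrounding virus-negative cells separately, since they carry most of the signal. Evidence for the precise day is limited, so allow longer if extrusion is missing and mocks remain sound. A convincing negative requires both late-stage foci and a successful positive control.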